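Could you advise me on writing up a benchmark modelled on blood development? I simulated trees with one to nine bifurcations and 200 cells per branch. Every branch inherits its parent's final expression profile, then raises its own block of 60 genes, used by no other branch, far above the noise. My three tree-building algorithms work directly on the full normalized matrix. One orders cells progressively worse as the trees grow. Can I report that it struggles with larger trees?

Yes, report the decline as that algorithm's weakness under your simulated conditions. Such a reading becomes unsafe when a simulator lets new branches wander back towards earlier ones, as Splatter's paths mode can, because bigger trees then contain more misleading contacts. Your branches each raise a private block of genes, so every one moves away from the rest of the tree, and you apply no projection that could squash them together. Plot ordering accuracy against bifurcation count for all three algorithms, show the spread across random seeds, and write it up as you intended.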